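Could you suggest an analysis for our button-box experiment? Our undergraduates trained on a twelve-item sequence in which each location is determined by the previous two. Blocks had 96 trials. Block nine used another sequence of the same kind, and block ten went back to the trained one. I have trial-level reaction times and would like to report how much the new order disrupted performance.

Start by plotting median correct reaction time for each twelve-trial cycle in blocks eight to ten. People begin adapting within two or three cycles and need similar time to switch back, so whole-block scoring probably makes transfer look too fast and baseline too slow.

For initial cost, subtract the median of block eight's final two cycles from that of trials 3–26 in block nine. Report adaptation separately as early minus late transfer time, less block eight's equivalent difference. Treat block ten's first three cycles as recovery. These windows have only indirect support, so check them against your curve.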